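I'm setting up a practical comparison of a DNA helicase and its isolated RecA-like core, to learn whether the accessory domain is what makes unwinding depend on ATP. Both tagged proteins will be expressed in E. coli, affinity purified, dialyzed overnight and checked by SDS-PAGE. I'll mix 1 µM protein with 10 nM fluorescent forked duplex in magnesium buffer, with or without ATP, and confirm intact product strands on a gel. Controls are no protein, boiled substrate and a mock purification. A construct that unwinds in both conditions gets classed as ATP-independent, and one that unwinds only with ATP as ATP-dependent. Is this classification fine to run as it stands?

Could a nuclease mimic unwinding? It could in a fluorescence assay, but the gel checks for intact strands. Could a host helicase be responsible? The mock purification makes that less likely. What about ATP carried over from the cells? Dialysis removes free nucleotide, but tightly bound nucleotide may stay. Would that be enough? With 1 µM protein and 10 nM DNA, one per subunit means a hundred per duplex. Truncation could also change retention, so the core might carry fuel while the full protein comes out clean.

The core could then unwind without added ATP, and I would wrongly credit the accessory domain with imposing ATP dependence. Would any control object? No. The mock lacks the protein that carries the nucleotide, SDS-PAGE cannot see it, and the strands would be intact.

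So I would not classify them yet. Measure A260/A280 for each preparation. As a practical guide, clean protein gives about 0.6, and values near 1 suggest nucleotide or nucleic acid. Dialyze further until the ratio levels off near 0.6, then retest both samples at equal protein, with and without ATP. If unwinding now needs ATP, carryover is the likely explanation. If it persists, passive melting becomes the next question.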